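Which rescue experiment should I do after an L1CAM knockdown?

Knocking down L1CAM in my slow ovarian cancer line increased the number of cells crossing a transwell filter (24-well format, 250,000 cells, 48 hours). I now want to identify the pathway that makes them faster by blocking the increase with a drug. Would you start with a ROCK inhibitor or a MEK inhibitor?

First establish that they are faster. That many cells carpet the filter, and your L1CAM-positive controls may be tethering one another on top. Knockdown could release them and raise the count even while slowing each cell. You would then be using inhibitors to chase a speed increase that does not exist.

Set up both lines at roughly 20,000 cells per insert, with 200,000 next to them. Fix sets at perhaps 4, 8 and 16 hours, within one doubling time. Check the top before you swab, and use the earliest countable point where both sparse populations are largely unclumped. With a slow line you will want to add cells, but count the full filter and add replicates first.

Now compare knockdown/control ratios between densities at the same time point. If the increase holds in both, proceed to inhibitors. If it vanishes or flips in sparse wells, report both results and build your motility hypothesis on the sparse one. Such flips are not widely documented, and dense assays can be right, so check yours directly.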